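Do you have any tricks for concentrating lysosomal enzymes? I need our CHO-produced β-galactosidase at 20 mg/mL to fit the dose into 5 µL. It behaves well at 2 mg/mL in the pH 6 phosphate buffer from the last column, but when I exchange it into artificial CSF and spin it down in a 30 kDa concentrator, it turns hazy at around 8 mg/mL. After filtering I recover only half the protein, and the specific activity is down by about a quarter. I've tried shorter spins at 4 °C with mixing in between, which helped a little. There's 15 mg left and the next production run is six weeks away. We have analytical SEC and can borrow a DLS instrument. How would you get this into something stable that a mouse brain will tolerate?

I'd drop the artificial CSF and concentrate in 5 to 10 mM sodium phosphate, 140 mM NaCl, pH 6. Mice generally tolerate 5 µL of weakly buffered, isotonic vehicle given into the ventricle over five to ten minutes.

The likeliest problem is pH. Lysosomal β-galactosidase is less stable at neutrality, and bicarbonate CSF turns alkaline as it loses CO2. Crowding at the membrane probably adds to this, since mixing helped. Calcium phosphate can also cause haze, and the new buffer avoids that too.

Test two 1 mg portions, one with 0.005% polysorbate 20, keeping it low because it can concentrate too. Use prerinsed 0.5 mL devices, mix every few minutes and stop near 50 µL. Look for over 80% recovery, unchanged specific activity and an SEC profile matching your stock. Recheck after a day at 4 °C and passage through your needle, running DLS before filtering.

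If both cloud, try pH 5.5 or replace half the salt with about 5% trehalose. If you plateau at 10 mg/mL, give two doses, protocol permitting.

Concentrate only what each session needs, at 100 µg per mouse plus dead volume, and sterile filter while dilute to limit losses. Check endotoxin and try the vehicle in two mice first.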